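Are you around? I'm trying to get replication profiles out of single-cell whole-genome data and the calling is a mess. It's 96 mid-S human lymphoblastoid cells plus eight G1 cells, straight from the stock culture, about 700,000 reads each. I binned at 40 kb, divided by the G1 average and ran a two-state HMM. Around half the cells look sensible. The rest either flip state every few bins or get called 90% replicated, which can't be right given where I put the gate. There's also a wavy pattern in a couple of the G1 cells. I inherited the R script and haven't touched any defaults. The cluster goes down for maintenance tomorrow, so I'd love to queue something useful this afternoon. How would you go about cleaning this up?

Your bins are probably too small. At 40 kb you have about nine reads per bin, so counting noise alone blurs a twofold difference and makes the HMM flip. The wavy G1 cells add error to every profile, and the 90% calls are probably failed fits in which both states landed on nearly the same mean.

1. Queue the recounting first, since that needs the cluster. Remove duplicates, require MAPQ 30, mask blacklisted regions, and save counts at 100, 200 and 500 kb. Start with 200 kb, which gives about 45 reads per bin before filtering. The rest can run on a laptop.

2. Rebuild the reference without the two wavy cells. Waves that follow bulk lymphoblastoid timing after GC correction suggest early S cells, while waves that vanish suggest amplification bias. Depth-normalize and pool the other six, and drop bins with extreme coverage.

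3. Check each S cell for low unique read counts and chromosome-scale gains or losses, which can hijack the two states. Use autosomes only for now. Be careful with GC correction fitted to S cells themselves, because GC tracks timing and you can remove real signal.

4. Look at the HMM defaults. Initialize the means about one log2 unit apart, with shared variance and roughly equal occupancy, and try a self-transition probability of 0.9 to 0.95 at 200 kb. Use several starts, and make sure the higher state is always labeled replicated.

5. Test on a few good, flipping and 90% cells. A usable mid-S cell should show two modes, come out roughly 30 to 70% replicated, and agree with bulk timing. A cell that stays flat at 500 kb is probably a G1 or G2 contaminant, so exclude it.

If the HMM still misbehaves, try segmentation followed by a two-component mixture, or Kronos scRT. Copy the counts and QC summaries off the cluster tonight, along with the BAMs if you have room.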